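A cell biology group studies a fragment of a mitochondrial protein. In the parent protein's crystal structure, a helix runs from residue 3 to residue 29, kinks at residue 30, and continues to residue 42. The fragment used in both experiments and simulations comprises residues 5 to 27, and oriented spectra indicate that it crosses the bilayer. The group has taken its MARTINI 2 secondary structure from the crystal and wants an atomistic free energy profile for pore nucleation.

An umbrella histogram records only the conformations reached during its window. Because peptides rearrange slowly in pores, atomistic histograms depend on what the coarse-grained stage delivers. If a copied kink frees the middle of a normally spanning helix, that stage can deliver lasting U shapes and raise the cost by tens of kJ/mol. Here the kink lies outside the fragment. Residues 5 to 27 already receive a continuous helix, so the crystal assignment stands, and the procedure follows from how pores form.

1. A pore begins as a polar connection across the bilayer. Therefore define ξ as the smoothed fraction of slices in a transmembrane cylinder that hold water or phosphates. Make slices 0.2 nm thick in MARTINI and 0.1 nm atomistically, with their number set to give ξ ≈ 0.2 for a flat, bare membrane.

2. Such connections are rare, so one must be forced. With peptides adsorbed on one leaflet, pull to 0.7 over 50 ns using 30,000 kJ/mol.

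3. Peptides arrive slowly, so hold for 5 µs. If none lines the defect, restart with the target raised by 0.025. Then proceed to 1 in steps of roughly 0.1, each lasting 500 ns.

4. Histograms must overlap, so take windows every 0.05 through 0.7 and every 0.025 thereafter. Relax each for 500 ns and backmap.

5. Sample each for about 50 ns under the bias wᵢ = ½k(ξ − ξᵢ)², with k = 5,000 kJ/mol through 0.7 and 10,000 above. Omit the first 10 ns.

6. Each histogram obeys Pᵢ ∝ exp[−(G + wᵢ)/RT], so weighted histogram analysis recovers G. Carry out the whole procedure for three replicas and a bare control.

The approach has limited validation and a mixed record across laboratories. Verify it here by counting spanning and U-shaped peptides before and after backmapping, and by checking for steady tilts and a flattening of G where lining begins.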